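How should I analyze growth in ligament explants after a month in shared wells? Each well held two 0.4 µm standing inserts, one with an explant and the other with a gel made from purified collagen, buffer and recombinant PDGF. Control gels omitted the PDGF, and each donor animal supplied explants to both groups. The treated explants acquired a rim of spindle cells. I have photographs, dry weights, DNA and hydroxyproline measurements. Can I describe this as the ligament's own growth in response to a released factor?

Best answer: Bulk DNA and collagen assays count everything in a specimen, wherever it came from. That matters when the neighboring insert holds living fibroblasts for weeks, because they can reach the recipient and add cells and matrix that resemble outgrowth. The evidence is limited and labs disagree, so check with a source-specific marker if you ever seed those gels.

Your gels consist of collagen, buffer and a recombinant protein. The explant is the only source of cells in the well, so the rim is its own, and the standard analysis applies.

1. Convert assay readings to amounts using your standard curves. Correct for dilution and for the fraction of each digest assayed to obtain totals per explant.

2. Report total DNA, total hydroxyproline and dry weight. Add values per milligram of dry weight if composition interests you, but retain the totals, because a ratio can stay flat while the whole tissue grows.

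3. Measure the rim in your photographs using one boundary rule throughout, preferably with group identities hidden. Confirm that the groups started with similarly sized explants.

4. Average replicate wells within each donor and treatment. For every donor, subtract the control mean from the PDGF mean.

5. Calculate the mean of those differences and its 95% confidence interval as mean ± t × s/√n. Here, s is the standard deviation of the differences, n is the number of donors, and t is the two-sided critical value with n − 1 degrees of freedom. Plot the pairs as well, so that skew or an unusual donor is visible.

If the comparisons support an increase, report that PDGF-loaded gels stimulated growth of the ligament's own cells. Your control already accounts for the collagen carrier and the second insert. There is no reason to add lineage tracing or repeat the culture in different hardware.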